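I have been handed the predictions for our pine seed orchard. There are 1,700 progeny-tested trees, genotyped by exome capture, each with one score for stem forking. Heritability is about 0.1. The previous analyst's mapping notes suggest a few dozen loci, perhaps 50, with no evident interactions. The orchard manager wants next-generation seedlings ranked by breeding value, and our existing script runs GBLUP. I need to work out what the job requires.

Each forking score arises from a sum of allele effects plus a great deal of environmental noise. A locus with frequency p and effect a contributes 2p(1−p)a² to the variance. Both quantities vary, so among 50 loci I should expect a handful to dominate.

Our script assigns every marker an identical prior variance and gains almost nothing from that concentration. A random forest can keep splitting near the big loci. My instinct says that 1,700 noisy records are too few for it, but at around 50 QTL, a small reference and low heritability actually favour its lead. The count is what should worry me. Forests lose accuracy as loci are added, GBLUP hardly does, and the lead can vanish by 100.

Those thresholds come from one livestock simulation design. Pine has different linkage disequilibrium, and exome capture may miss important loci, so I will check.

First, I will see how much variance our top regions explain, to judge whether 50 is believable.

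Second, I will simulate additive traits on our genotypes, crossing 50, 100 and 5,000 QTL with 1,000 and 1,700 trees and heritabilities of 0.1 and 0.5. Smaller sets will be nested within larger ones.

Third, I will tune the markers tried per split and the leaf size on a spare replicate. Both models then get the same 20 fresh replicates and predict simulated seedlings.

Fourth, I will correlate predictions with true breeding values and calculate the mean forest-minus-GBLUP difference in each scenario, with its standard error.

Fifth, I will regress true on predicted values. I expect a slope near one for GBLUP and above one for the forest, whose compressed predictions can still rank well.

If the forest leads in believable scenarios, I will prefer it to our script, promising only a modest improvement. Bayesian variable selection also exploits sparsity and might do better still.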